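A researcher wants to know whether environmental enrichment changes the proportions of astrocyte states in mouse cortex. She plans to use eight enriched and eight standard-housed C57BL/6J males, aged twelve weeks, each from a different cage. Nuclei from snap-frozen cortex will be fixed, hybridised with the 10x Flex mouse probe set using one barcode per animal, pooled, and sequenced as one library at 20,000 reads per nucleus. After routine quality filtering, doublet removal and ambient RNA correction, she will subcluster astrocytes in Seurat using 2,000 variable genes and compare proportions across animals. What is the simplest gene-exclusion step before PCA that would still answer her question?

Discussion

Excluding genes before PCA is useful only when they would enter the 2,000 variable genes and split astrocytes for reasons unrelated to their state. The task is therefore to see whether any customary exclusion has something to act on in this experiment.

Start with ribosomal protein and mitochondrial genes. Flex counts only transcripts targeted by its probes, and the standard panel largely omits ribosomal protein genes, so they cannot build their familiar axis. Mitochondrial transcripts can be detected, but in isolated nuclei they represent cytoplasmic carryover, which quality filtering and ambient correction already reduce. The residue from about a dozen genes is unlikely to define a cluster. Stray neuronal and myelin transcripts are handled by the same correction, together with doublet removal.

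Next consider sex-linked and cell-cycle genes. Every animal is male, so Xist and Y-linked expression cannot divide the samples by sex. Cortical astrocytes in healthy twelve-week-old mice very rarely divide, leaving almost no cycling signal to remove.

Immediate early and stress genes are the most tempting candidates, because warm enzymatic dissociation induces them and can create a false activated state. Here the tissue is snap-frozen and the nuclei are fixed, which leaves little opportunity for that response. Variation in Fos and related genes more probably reflects activity in the living animal, and removing it could erase part of the enrichment effect she wants to measure.

Finally, each animal has its own barcoded probes, so small differences in probe performance could resemble animal-specific expression. However, all samples share one library, and each condition spans eight barcodes and eight independent cages. A quirk of one barcode would mainly add scatter between animals, which her comparison already accounts for, and no standard gene list would correct it.

The simplest adequate step is to exclude no genes. She should select the 2,000 variable genes within the astrocyte subset and proceed directly to PCA. It is very unlikely that an exclusion list would improve her answer.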